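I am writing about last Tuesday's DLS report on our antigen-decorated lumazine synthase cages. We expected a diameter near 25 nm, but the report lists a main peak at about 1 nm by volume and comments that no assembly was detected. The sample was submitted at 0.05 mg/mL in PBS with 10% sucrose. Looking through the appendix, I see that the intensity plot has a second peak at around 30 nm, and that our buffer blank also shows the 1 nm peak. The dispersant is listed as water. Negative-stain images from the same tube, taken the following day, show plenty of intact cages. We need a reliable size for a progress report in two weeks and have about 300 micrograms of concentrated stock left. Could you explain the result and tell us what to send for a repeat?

Your cages are very likely assembled. The 1 nm peak is almost certainly sucrose, which explains its presence in the blank. Volume weighting lets this abundant small solute overwhelm the dilute cages, which appear as the 30 nm intensity peak.

That diameter is probably inflated by the dispersant setting. A 10% sucrose solution is about 1.3 times as viscous as water, so the corrected size is roughly 23 nm, close to your expectation. The existing data can be reprocessed with the correct viscosity and refractive index.

For the repeat, I would suggest the following:

- Exchange about 100 µg of stock into sucrose-free PBS using a spin desalting column, keeping the rest in reserve.
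- Send 100 µL at 0.5 to 1 mg/mL, chilled and unfrozen, for a low-volume cuvette. Spin it at 10,000 × g for 10 minutes first to remove dust.
- Include 1 mL of matching filtered buffer.
- Request triplicate measurements with the intensity distribution, Z-average and polydispersity index, ideally below 0.2.

If the cages need sucrose, submit them at that same higher concentration and report the viscosity-corrected intensity peak, since sucrose can bias the Z-average. Meanwhile, measuring 100 or more particles in your micrographs will give you an independent size for the report, probably slightly smaller because flexible antigens show poorly in stain.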